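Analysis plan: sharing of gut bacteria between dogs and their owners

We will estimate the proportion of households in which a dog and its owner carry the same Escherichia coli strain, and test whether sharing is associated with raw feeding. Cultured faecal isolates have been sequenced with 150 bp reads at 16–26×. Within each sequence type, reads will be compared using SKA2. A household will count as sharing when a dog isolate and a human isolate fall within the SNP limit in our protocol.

Most analysts would begin by building with default settings and applying the SNP limit. Here that risks inflating the sharing estimate. The default discards k-mers counted fewer than five times, and usable counts are well below read depth. They average at most depth × (L−k+1)/L for read length L, and fall further when k-mers containing bases below Q20 are removed. A difference is lost if either isolate fails, so distinct strains can slip under the limit. Near 20×, filtered alignments can lose half or more of their SNPs.

We will therefore choose the count threshold before classifying any household.

1. We will run `ska cov` at k=31 across the depth range, including its lower end. This models the count histogram as w·Poisson(1) + (1−w)·Poisson(c), where w is the proportion of errors and c is genuine k-mer coverage.
2. We will review each fit and its suggested cutoff, the first count at which the genuine component dominates. For shallow libraries, we will prefer the histogram's trough for its greater sensitivity.
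3. We will run `ska build` on the original reads with the resulting `--min-count`, anticipated to be about 3.
4. We will compare `ska nk` totals with expected genome sizes, investigating low totals for dropout and high totals for errors or contamination.
5. We will calculate distances, tabulate missing sites per pair, and repeat both the sharing estimate and the diet analysis across thresholds. Households with unstable classifications will be resequenced or checked by read mapping.

No correction factor will be applied. Expectations about the size of the loss rest on simulated alignments, and our pairs may behave differently, which step 5 will help us judge.

We will publish depths and thresholds. Interpretation near the limit will allow for roughly 10% of SNPs going undetected and for rare false calls. Tuning will not recover variants lost to repeats or to another variant within 15 bases.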